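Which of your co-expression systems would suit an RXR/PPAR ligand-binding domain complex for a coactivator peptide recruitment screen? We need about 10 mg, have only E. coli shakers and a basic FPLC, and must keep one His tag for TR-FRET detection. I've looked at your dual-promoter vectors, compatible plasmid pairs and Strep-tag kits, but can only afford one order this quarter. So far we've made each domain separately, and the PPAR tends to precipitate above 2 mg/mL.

I'd choose a dual-promoter vector, with His-tagged PPAR and untagged RXR. One plasmid keeps both genes together, and RXR will probably improve PPAR's solubility. Check that the second site allows untagged expression.

1. Start with 2 to 4 L of BL21(DE3) for a T7 vector, inducing at an OD600 of 0.6 to 0.8 with 0.2 mM IPTG overnight at 18 °C. A 50 mL pilot will tell you the volume needed for 10 mg.
2. Purify on nickel in 20 mM Tris pH 8, 150 to 300 mM NaCl, 10% glycerol and 0.5 mM TCEP. Excess RXR washes through.
3. Run gel filtration to remove free PPAR, pooling fractions with both chains. They're similar in size, so use a gel that resolves them.
4. Freeze aliquots at about 1 mg/mL. TR-FRET needs only nanomolar protein, so there's no reason to concentrate further.

Compatible plasmids are better if you plan to swap several PPAR isoforms against one RXR. A Strep tag on RXR gives cleaner stoichiometry, but I wouldn't spend your only order on the kit. If RXR expresses poorly, add your separately made protein, with any His tag removed, before gel filtration.

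Both subunits can recruit coactivator peptide, so include PPAR-selective and RXR-selective agonist controls, and leave agonists out of the purification.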